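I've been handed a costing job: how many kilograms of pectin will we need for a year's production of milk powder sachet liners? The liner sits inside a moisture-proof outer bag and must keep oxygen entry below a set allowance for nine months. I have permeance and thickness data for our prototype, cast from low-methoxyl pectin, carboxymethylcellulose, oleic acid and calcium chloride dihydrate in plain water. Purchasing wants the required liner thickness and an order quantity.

A pectin film's oxygen permeance depends on which salt delivered its calcium, even at an identical dose. Chloride leaves the casting liquid near pH 3.5, with pectin only half ionized. Propionate or acetate lifts it to 4.4–4.8 and tends to tighten the barrier, probably through additional crosslinks. Sizing from the prototype alone could therefore make me order too much.

Before quoting, I'll have the liner recast with 1.27 g anhydrous calcium propionate for each gram of dihydrate, and confirm that the pH rises. Other groups have had uneven results, so I'll budget no saving until replicates of both versions have been measured at the humidity inside the bag.

For each version, permeability is permeance times thickness. The required thickness is then permeability × liner area × oxygen partial pressure difference × storage time ÷ allowable moles of oxygen.

Using the better material, I'll multiply that thickness by annual film area, film density and pectin mass fraction to get the order. I'll also test a liner at the final thickness before purchasing commits.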